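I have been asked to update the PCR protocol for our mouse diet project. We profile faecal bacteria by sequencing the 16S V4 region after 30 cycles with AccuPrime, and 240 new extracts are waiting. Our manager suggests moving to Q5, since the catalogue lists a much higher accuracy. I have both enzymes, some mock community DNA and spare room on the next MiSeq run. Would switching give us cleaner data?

The catalogue figure describes miscopied bases, most of which denoising will remove anyway. It does not predict chimeras, which form when unfinished strands prime on related templates and which often escape chimera callers. Q5 could halve our raw errors yet make several times as many chimeras. Evidence for that ranking is thin, so I will amplify the mock with both enzymes. I will generate every two-parent chimera of its references and count the percentage of reads at least three bases closer to a chimera than to any reference. If Q5 is clearly worse, we keep AccuPrime.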